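About four minutes after trypsin reaches an isolated kidney tubule, the current through its sodium channels peaks. Then it slides, probably because the channels are being degraded. Wait for a steady value, and you'll underrate how strongly they were switched on.

Over days, competing Arabidopsis buds can fool you too. One races ahead, but in certain lines it halts, nobody knows why, and its suppressed neighbour draws level. Measure only at the end, and dominance has disappeared. Either way, delay shrinks a real effect.

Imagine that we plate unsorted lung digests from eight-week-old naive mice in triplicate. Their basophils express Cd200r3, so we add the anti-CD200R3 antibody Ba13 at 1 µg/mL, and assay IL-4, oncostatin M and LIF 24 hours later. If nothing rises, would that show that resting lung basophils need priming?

Notice the unobserved day, ample time for a response to appear and unwind. Like the current or the bud's lead, a LIF increase can be temporary, present at three hours and absent at 24. We could mistake a finished response for none.

And there is a second trap, which timing doesn't predict. For unknown reasons, Ba13 can fail to induce any of these cytokines in digests that release all three, unprimed, to anti-FcεRIα MAR-1. This may not hold everywhere, as laboratories' results vary. So before invoking priming, set 1 µg/mL MAR-1 against Ba13 and isotypes, using a million cells per well. Collect at three hours, while background is low, and accept IL-4 above isotype as activation.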